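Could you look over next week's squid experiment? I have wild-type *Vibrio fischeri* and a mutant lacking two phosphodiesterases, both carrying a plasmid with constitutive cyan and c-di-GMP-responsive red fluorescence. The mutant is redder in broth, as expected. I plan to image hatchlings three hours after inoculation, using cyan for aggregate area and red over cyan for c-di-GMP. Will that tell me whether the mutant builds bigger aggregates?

Your images will come from cells that make more reporter as their c-di-GMP rises. Any side effect therefore falls hardest on the mutant and could loosen its aggregates, spoiling both measurements despite good broth results.

Inoculate separate hatchlings with versions carrying only constitutive GFP, matching dose and timing, and take all sizes and counts from them, including zeros. Evidence for disruption is limited, so compare area, number and compactness between versions, mutant first. Trust the ratio only where they agree. Otherwise, report that strain's level in squid as not reliably measured.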